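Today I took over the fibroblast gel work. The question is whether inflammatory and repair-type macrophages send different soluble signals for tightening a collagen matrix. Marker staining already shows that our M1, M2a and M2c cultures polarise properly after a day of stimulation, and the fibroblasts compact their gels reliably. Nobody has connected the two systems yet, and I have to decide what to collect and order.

The usual first move would be to wash off the stimuli and condition fresh medium for another day. There is a good reason for that, since LPS/IFN-γ itself shifts compaction. But M1 cells release much of their TNF-α, IL-1β and IL-18 before that wash. I could pour away the very difference I am looking for.

So I will save the 0–24 hour medium, spin it down and keep it at −80°C, followed by a stimulus-free 24–48 hour collection. Both need assaying across three or more independent batches. My panel must cover those three cytokines, IL-12, IL-8, MCP-1, TGF-β and the polarising cytokines, perhaps with IL-6 for primary macrophages. Support for the early burst problem comes from limited THP-1 work, so this is also my check that it applies here. Should the subsets stay distinct, the later collection may be enough.

If they converge, I need to order recombinant proteins. Each subset gets a mixture in fresh medium matching its mean first-day secretions, with the stimuli left out. Separately, its stimuli will sit in medium without cells for 24 hours in the incubator, so that they age comparably.

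That gives five treatments for polymerised gels: plain medium, first-day medium, aged stimuli, mixture, and mixture with aged stimuli. Serum must be equal within each comparison. I will test mixtures at both 2.5% and 10%, leaning on the lower level because serum-driven compaction can swamp an effect. Images at 24, 48 and 72 hours will give percentage compaction, 100 × (1 − area/initial area).

Before comparing mixtures, I must see that restoring the stimuli reproduces the first-day medium's effect. Failure would point to an omitted factor or a wrong active dose. I will also see whether stimuli alone account for that medium's activity. Even a good match only supports claims about my chosen proteins, since the mixtures lack lipids, vesicles and cellular feedback.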